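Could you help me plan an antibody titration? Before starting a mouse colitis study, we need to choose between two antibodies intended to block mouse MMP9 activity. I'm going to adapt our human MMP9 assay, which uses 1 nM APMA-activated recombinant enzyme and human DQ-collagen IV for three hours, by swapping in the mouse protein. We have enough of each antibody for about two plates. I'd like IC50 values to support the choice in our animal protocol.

Change the substrate to DQ-gelatin before you spend any antibody. Your assay suits human MMP9, but you should expect 1 nM mouse MMP9 to give no usable signal on human DQ-collagen IV, even if it is active on gelatin. That expectation comes from work at the bench, and the cause is unknown. Without a signal to suppress, a good blocker and a useless one would look alike.

1. Activate full-length mouse MMP9 with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.
2. Run 1 nM enzyme with 25 µg/ml DQ-gelatin, reading at 485/520 nm after 30 minutes. Proceed once it clearly exceeds the no-enzyme blank.
3. Preincubate the enzyme with serial dilutions of each antibody, then add gelatin. Include an isotype control, uninhibited wells and blanks.
4. Calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)], and fit it against log antibody concentration.

Report the values as inhibition of gelatin cleavage, and take forward the antibody with the more potent and complete block.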